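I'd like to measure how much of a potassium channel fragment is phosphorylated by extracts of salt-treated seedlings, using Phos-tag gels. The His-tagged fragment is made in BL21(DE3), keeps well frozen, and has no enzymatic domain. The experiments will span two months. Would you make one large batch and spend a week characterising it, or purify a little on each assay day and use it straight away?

Decay in storage would worry most people, but you say it freezes well.

What goes unexamined is the production strain. Everyday stocks come with functions unrelated to why we picked them, and those turn up in our data. One common yeast vector includes a transfer RNA gene that reportedly lowers uptake of a cross-linking amino acid into proteins, possibly by misreading a codon, making real contacts seem absent. In your case the bacterium could supply part of the shift, and you would overestimate the seedlings' activity.

Make the large batch. Even a nonenzymatic fragment can be phosphorylated on leaving E. coli, probably by the host, so start the week by comparing it with and without phosphatase. If a slow band is sensitive, treat everything with untagged alkaline phosphatase at pH 8.5 until the band stops fading. Repurify on Ni-NTA, dialyse, recheck and freeze aliquots. Removal may be incomplete, so always report the final shifted fraction minus that of a reaction stopped at time zero.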